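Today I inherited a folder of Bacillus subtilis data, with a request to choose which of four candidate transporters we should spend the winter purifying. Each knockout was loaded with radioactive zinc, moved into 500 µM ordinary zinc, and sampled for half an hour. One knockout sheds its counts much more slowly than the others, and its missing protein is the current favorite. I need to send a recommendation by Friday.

Before ranking anything, I need each knockout's half-inhibitory zinc concentration for growth (IC50). The chase is itself a dose, and near that value overload can trim measured efflux by a third or more, exaggerating a sensitive strain's defect. I will repeat at several doses, starting around a tenth of each IC50 while staying far above the tracer, and measure total zinc by ICP-MS before and after. If slower label loss accompanies soaring zinc, I will rank using lower doses. Evidence for this effect is limited, so those measurements must decide.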